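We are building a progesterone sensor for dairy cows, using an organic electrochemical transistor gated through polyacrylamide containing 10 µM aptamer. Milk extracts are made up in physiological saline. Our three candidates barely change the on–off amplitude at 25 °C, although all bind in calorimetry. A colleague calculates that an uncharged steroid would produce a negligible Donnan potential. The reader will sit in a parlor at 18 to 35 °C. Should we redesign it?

Keep the design until you have tried other temperatures. The Donnan estimate leaves out capacitance, roughly permittivity times area divided by DNA layer thickness. Refolding can change that thickness, which is evidently how neutral ligands give signals even in dilute, salty gels. At 25 °C your aptamers may already be folded for binding, leaving little to detect.

Make three gels per candidate and matched nonspecific DNA controls. Hold them at 18, 21, 25, 30 and 35 °C. At each setting, let the blank amplitude ΔV₀ stabilize, then add increasing progesterone with 15 minute incubations. Calculate R = ΔV − ΔV₀ and retain the sign, because cool and warm gels may respond in opposite directions. Fit responses that clearly exceed controls to R = Rmax·c/(KD + c), where c is free progesterone and KD is apparent.

Choose a candidate that stays strong and keeps its direction across the parlor's range. If none does, thermostat the reader well away from any silent region. This behavior is known only from limited cortisol work, so check with non-faradaic impedance that capacitance follows your signal.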